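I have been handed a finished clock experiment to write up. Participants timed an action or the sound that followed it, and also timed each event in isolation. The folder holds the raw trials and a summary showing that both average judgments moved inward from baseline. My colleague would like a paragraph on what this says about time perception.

What else could move both averages? Occasionally reporting the wrong event would, by about the error rate times the delay. Baseline subtraction won't remove that, since isolated events can't be confused.

So I need the raw trials, stray answers included. I'll fix two normal distributions from each person's baselines, timed from the action, and fit a mixture in which reports come from the wrong one with probability p. Then I'll compare its AIC, person by person, against unchanged baselines and causal-inference models, where signals are integrated when they seem related. Until then, I can only write that reports shifted.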